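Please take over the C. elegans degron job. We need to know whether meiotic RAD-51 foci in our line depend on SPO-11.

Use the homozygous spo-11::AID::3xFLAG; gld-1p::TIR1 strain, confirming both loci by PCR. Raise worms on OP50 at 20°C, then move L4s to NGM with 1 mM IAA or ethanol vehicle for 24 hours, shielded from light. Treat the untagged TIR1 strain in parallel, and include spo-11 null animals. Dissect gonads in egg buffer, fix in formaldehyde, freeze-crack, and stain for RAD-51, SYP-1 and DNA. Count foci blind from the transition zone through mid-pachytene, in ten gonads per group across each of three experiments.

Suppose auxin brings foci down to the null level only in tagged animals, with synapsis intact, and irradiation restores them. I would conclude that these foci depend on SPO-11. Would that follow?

For this result to mislead you, something other than loss of SPO-11 would have to remove the foci specifically in tagged animals given auxin. Auxin itself, or TIR1 activity against another protein, could in principle disturb meiosis, but the treated untagged TIR1 strain tests both possibilities. The tag might also weaken SPO-11 or allow some degradation without auxin. That would lower the vehicle baseline, but it would not explain a further fall to the null level on treatment.

Timing deserves a look because nuclei travel along the gonad and could carry breaks made before depletion. At roughly one cell row per hour, 24 hours should replace much of the region you score, and earlier RAD-51 foci normally clear as repair proceeds. More importantly, leftover breaks or incomplete degradation would leave extra foci. They would obscure a real dependence rather than create the drop you describe. For the same reason, you do not need to demonstrate complete loss of this scarce protein by FLAG staining.

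Foci could also vanish because nuclei failed to enter meiosis, could not load RAD-51, or stained poorly. Intact synapsis argues against a gross meiotic defect and is expected in worms, where synapsis does not require breaks. Restoration by irradiation shows that the treated germline can still assemble detectable RAD-51 foci when given breaks, which places the defect at break formation. Degradation might conceivably take an associated break-forming protein along with SPO-11, but agreement with the genetic null makes that an unconvincing alternative. Any damage independent of SPO-11 is represented in the null background you are comparing against.

Yes, the conclusion would follow, and I am quite confident that the risk of a false attribution is low. It applies to the foci above the null background, from the transition zone through mid-pachytene, under these growth conditions. None of the alternatives fits the whole pattern of results you describe, so I would go ahead as planned.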